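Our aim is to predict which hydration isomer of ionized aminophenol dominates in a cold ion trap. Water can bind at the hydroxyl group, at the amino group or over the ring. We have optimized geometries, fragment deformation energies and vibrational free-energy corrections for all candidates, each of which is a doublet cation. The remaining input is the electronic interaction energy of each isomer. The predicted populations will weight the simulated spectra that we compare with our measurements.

We will take every reference interaction energy from unrestricted Hartree–Fock (UHF), and use quasi-restricted orbitals (QROs) only for dispersion. Our HFLD energies, which combine Hartree–Fock with local coupled-cluster dispersion, will be

ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp(QRO).

Fragments will be computed in the full complex basis for counterpoise correction. Reusing the restricted determinant throughout would be convenient, but it is unnecessary and tends to be less accurate for aromatic radical cations with water. The extra error is typically several tenths of a kcal/mol and need not cancel between sites. At 100 K, a shift of 0.5 kcal/mol changes a population ratio about tenfold. We will not select the reference from MP2 results, because UHF's weakness there does not extend to HFLD.

The remaining work will proceed as follows.

1. We will use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, checking that virtual orbital localization succeeds. We will not extrapolate the pair natural orbital space, which converges unevenly. Cheaper NormalPNO settings with a smaller basis would blur the differences between binding sites.
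2. We will record ⟨S²⟩ for every complex and radical fragment. Only strong contamination will prompt additional QRO and restricted open-shell totals. An excess of about 0.2 over 0.75 will serve as an uncalibrated warning.
3. We will check a representative isomer against DLPNO-CCSD(T), along with any for which the references disagree. The reason for UHF's advantage is not established, so it needs confirming here.
4. We will examine the local energy decomposition of those checks. A large nondispersive correlation term will move the comparison to full DLPNO-CCSD(T), since changing the reference cannot repair that failure.
5. We will add the deformation and free-energy corrections, then calculate equilibrium populations proportional to exp(−G/RT), including any degeneracies.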